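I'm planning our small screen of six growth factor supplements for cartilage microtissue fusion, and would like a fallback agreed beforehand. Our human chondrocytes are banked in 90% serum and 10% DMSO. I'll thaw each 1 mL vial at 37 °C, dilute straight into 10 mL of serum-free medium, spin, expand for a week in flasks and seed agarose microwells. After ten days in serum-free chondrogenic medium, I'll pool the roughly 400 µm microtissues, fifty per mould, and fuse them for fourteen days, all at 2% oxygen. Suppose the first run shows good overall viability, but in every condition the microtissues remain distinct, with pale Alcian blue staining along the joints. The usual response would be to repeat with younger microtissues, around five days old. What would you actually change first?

Failure in all six conditions would point to something they share, though that need not be microtissue age. The thaw is one candidate, since direct dilution into serum-free medium can stress cells. However, it brings DMSO below 1%, still leaves about 8% serum during the spin, and is followed by a week of expansion. Cells that then build viable microtissues are unlikely to be failing at the joints because of it.

Oxygen deserves more thought, because fifty microtissues make a mass over a millimetre across, and overall viability could hide a small starved centre. Yet chondrocytes are largely glycolytic, and low oxygen generally favours their matrix production. Starvation should also produce pallor that worsens with depth, whereas the described pattern follows the joints. Raising oxygen therefore has little support. A staining failure fits poorly too, provided the microtissue interiors stain well in the same section.

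That leaves maturity, which fits. Ten days of chondrogenic culture lets cells enclose themselves in matrix, restricting the movement and cell contact that fusion requires. Younger microtissues generally merge more readily and can deposit more of their matrix after joining. The remaining weakness is in interpreting the repeat. Five-day microtissues could look seamless simply because they are uniformly poor in proteoglycan, or because that cell preparation behaved better. Without older microtissues alongside, either outcome could be credited to age and carried into the whole screen.

The first change should therefore be the usual one, pooling at five days, with the thaw, oxygen and fourteen-day fusion unchanged. Include a few ten-day moulds from the same cell batch in one supplement condition, stained in the same run, and count the change as successful only if the boundaries fade while staining across them approaches that of the older microtissues' interiors. Confidence is fairly high that this is the best first move, and moderate that it will fully close the joints.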